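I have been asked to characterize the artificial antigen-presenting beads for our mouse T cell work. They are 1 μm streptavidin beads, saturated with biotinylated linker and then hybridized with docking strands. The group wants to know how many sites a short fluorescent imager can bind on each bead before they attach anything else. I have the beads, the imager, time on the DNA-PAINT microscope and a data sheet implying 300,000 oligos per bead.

What catches my eye is the order of assembly: saturating linker first, docking strands afterward. Such beads can offer imagers only hundreds of sites, a thousandfold below capacity. The evidence covers one product and crowding is an untested explanation, so I need my own count. A bulk assay would include unreachable strands.

I will image whole beads with HILO illumination and an astigmatic lens, using 100 ms frames. Assuming the origami on-rate of 10⁶ M⁻¹ s⁻¹, 500 pM imager for 30 minutes gives n = k_on × c × t = 0.9 events per site.

After isolating each bead with DBSCAN, I will merge consecutive localizations into events. Some sites will be missed and others revisited, so I will simulate event totals E for different site numbers N, using our imager's off-rate, and invert that curve. N should be near E/n.

Half the movie and a second concentration should give the same count, and noncomplementary beads far fewer events. I will report the distribution as origami-equivalent accessible sites, since the on-rate is assumed.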